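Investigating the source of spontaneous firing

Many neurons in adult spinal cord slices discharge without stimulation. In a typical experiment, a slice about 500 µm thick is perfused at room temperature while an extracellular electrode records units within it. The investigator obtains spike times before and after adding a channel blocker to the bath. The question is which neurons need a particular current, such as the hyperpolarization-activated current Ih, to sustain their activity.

A firing rate reflects the degree of block reached at the cell, which can lag far behind the change of bath solution. In thick, cool slices, 10 µM ZD7288 can take 70–90 minutes to remove nearly all Ih, probably in part because penetration is slow. A 10–20 minute application borrowed from thinner, warmer tissue can therefore make dependent neurons appear resistant. Even an hour may be too short.

Set the exposure from the current itself, since firing can hold steady during partial block. Voltage-clamp a few neurons at the intended depth, temperature and flow. Apply 1.5-second steps from about −60 to −130 mV, and measure Ih as steady-state minus instantaneous current. Plot 1 − I(t)/I(baseline), and choose a time when it plateaus near complete block.

If calibration is impractical, proceed as follows.

1. Record a stable baseline for 10 minutes.
2. Apply 5 µM NBQX and 20 µM picrotoxin for 30 minutes, taking the final five as the control. This helps distinguish intrinsic effects from lost input, on which most irregular dorsal horn units depend. Omit it only to study the whole network.
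3. Add 10 µM ZD7288 for 90 minutes, retaining the synaptic blockers.
4. Measure firing in the last five minutes, and score rates at or below 20% of control as inhibited.
5. Analyze regular units separately. Their interval standard deviation divided by the mean is below 0.5, using burst onsets for bursting cells.
6. Run equally long vehicle recordings to assess rundown, and follow waveforms to detect lost units.

Prolonged ZD7288 can affect other channels and transmitter release, so silencing supports Ih dependence without proving it. The 90-minute figure is a starting point based on sparse evidence. Recalibrate for thinner or warmer slices, surface cells or other concentrations. Other drugs also differ: about 30 minutes is enough for tetrodotoxin, whereas riluzole block may remain incomplete after an hour.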